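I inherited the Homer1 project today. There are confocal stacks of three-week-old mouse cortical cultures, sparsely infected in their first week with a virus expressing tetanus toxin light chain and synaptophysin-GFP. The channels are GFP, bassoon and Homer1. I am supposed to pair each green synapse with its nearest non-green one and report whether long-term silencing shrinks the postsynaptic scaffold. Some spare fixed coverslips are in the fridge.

What catches my eye is that no channel shows whether the non-green terminals can release. The toxin works catalytically, so an axon could look dark and still have lost VAMP2. No threshold fixes that. If half my controls were silent, I would lose about half the effect.

I need new sister cultures, infected on one day and equally sparsely, some with this virus and some with synaptophysin-GFP alone. I will compare green contacts with green contacts, avoiding postsynaptic cells that express GFP. I will analyze by coverslip, block by dissection, and verify silencing with evoked FM loading. I also need to compare overall activity, and even then this comparison alone won't prove a local effect.

Hidden silencing is only qualitatively documented, so I will stain the spares and toxin-free coverslips for bassoon and uncleaved VAMP2, choosing terminals without viewing VAMP2. The contaminated share is about (q − b)/(s − b), using the VAMP2-negative fractions of dark neighbors (q), green toxin terminals (s) and toxin-free terminals (b). If it is small, the old stacks remain useful.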